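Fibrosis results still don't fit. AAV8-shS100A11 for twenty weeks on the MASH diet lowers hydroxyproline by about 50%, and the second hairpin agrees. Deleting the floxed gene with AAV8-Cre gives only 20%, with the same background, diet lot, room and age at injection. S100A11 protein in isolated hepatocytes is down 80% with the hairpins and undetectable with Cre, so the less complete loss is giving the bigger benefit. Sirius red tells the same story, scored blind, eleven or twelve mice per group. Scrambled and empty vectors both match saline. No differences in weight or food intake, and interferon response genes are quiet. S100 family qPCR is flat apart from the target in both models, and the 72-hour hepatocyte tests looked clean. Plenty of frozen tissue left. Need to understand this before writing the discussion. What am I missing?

First blot your frozen livers for S100A10. Sustained S100A11 knockdown can lower this protein, which qPCR and 72-hour tests would miss, and losing it can itself reduce fibrosis. This may not hold in your model, and explains the gap only if S100A10 falls further with hairpins than with Cre. If so, restore it during knockdown and add an S100A10-only knockdown group, scoring fat too, since steatosis can go either way.

Otherwise, I'd suspect the hairpins and Cre are hitting different cells. If your hairpins use U6 or H1 and Cre uses a hepatocyte promoter such as TBG, knockdown could also reach stellate cells or macrophages, which express S100A11. AAV8 strongly favours hepatocytes, though, so this needs testing.

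1. Check the promoters, then co-stain frozen sections for S100A11 with desmin and F4/80. Loss in those cells only with hairpins would support this.
2. If they're spared, complete deletion may trigger compensation outside the S100 family, or remove a protective function such as membrane repair. Compare liver RNA-seq, TUNEL and any ALT data.
3. Use that RNA-seq to check seed-mediated off-targets, which are unlikely unless the hairpins overlap.

Before building the discussion around the gap, test the two effect sizes directly against each other, since hydroxyproline is noisy.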